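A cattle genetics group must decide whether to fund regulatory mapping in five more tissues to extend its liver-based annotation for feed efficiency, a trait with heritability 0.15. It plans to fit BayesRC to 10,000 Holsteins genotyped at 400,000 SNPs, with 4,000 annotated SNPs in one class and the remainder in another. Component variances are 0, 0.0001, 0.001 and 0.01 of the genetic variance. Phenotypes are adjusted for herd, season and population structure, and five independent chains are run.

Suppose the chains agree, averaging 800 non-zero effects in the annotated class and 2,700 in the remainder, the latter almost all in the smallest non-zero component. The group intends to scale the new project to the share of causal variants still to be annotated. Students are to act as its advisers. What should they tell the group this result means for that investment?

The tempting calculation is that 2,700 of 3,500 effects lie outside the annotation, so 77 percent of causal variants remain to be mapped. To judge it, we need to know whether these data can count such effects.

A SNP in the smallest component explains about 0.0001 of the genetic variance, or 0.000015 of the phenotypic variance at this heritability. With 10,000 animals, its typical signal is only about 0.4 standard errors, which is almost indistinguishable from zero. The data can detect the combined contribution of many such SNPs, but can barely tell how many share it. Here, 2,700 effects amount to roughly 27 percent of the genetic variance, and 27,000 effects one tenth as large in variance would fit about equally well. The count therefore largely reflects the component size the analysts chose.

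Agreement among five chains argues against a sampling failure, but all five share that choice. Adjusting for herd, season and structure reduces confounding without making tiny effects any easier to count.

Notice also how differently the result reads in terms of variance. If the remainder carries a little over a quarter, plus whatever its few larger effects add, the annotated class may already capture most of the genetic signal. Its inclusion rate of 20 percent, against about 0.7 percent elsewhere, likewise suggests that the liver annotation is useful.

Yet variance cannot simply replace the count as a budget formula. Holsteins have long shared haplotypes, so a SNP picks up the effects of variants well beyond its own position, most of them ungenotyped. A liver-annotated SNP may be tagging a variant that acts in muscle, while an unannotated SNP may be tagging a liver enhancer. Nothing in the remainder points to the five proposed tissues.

Would the table look any different if the liver annotation had missed nothing? Suppose every causal variant lay among the 4,000 annotated SNPs. Each would have many correlated neighbours, nearly all in a class 99 times larger. A signal of 0.4 standard errors cannot tell the model which neighbour is responsible, so large effects might stay in place while thousands of tiny ones drifted outside, taking their variance with them. That could give just the pattern described, although how much drifts in these animals is unknown.

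The advisers should say that the counts establish neither that anything was missed nor that everything was captured. Before sizing the project, the group should simulate phenotypes on its own 10,000 genotypes at heritability 0.15, first with all causal variants inside the annotation and then with increasing fractions outside, and refit the same model to replicates of each. If the all-inside case also yields about 800 and 2,700, this result provides no argument for five more tissues.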